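A histologist would assume that a protein is absent if two different antibodies find nothing. Yet a long proline-arginine repeat protein can escape both in mouse sections while showing up in denatured extracts, possibly because its shape conceals it.

Yeast exposed to a killer strain can likewise pass as unresponsive by clearing, death staining and colony counts, even as its cells elongate. All three register only inhibition or death. Adding tests achieves little when they all need the same thing.

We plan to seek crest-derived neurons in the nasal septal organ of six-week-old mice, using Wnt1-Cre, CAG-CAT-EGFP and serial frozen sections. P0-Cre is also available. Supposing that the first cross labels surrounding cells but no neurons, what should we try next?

Swapping drivers alone resembles adding another antibody or death assay: success still requires that one reporter work in neurons. In the main olfactory epithelium, it can leave them unlabelled with either driver, although P0-Cre with ROSA26-lacZ labels some. Reports conflict, and a false negative in the septal organ is only a possibility, so test it.

1. Cross both drivers to ROSA26-lacZ, and stain for β-galactosidase and OMP.
2. Check both reporters with germline Cre at six weeks. Disregard negatives if neuronal labelling falls well below 100%.
3. Confirm separately that each reporter can recombine at the drivers' stage before calling any neuron negative.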